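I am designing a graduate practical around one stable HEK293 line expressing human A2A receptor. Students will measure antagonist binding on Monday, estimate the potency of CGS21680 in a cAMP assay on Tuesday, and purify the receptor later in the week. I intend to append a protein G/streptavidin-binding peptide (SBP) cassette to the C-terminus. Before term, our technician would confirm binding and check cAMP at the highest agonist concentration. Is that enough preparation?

A quick pass from those checks would lead your class to report the potency of an impaired fusion as the potency of A2A. In stable HEK293 lines, the C-terminal cassette leaves antagonist binding tight and the cAMP maximum comparable. However, the half-maximal CGS21680 concentration is around 20 to 30 times that of the N-terminal version. Your technician's checks would miss this, because binding does not test G protein coupling and a saturating dose hides lost sensitivity.

Make the teaching line with two protein G domains, a TEV cleavage site and SBP, followed by full-length A2A. Add no signal peptide. This gives potent cAMP responses and supports two-step affinity purification. Recovery is low, so grow plenty of cells for the purification session.

In the handout, explain how students should assess an unfamiliar fusion. They should run complete agonist curves beside untagged receptor at similar surface expression, and treat a rightward shift exceeding repeat and clone variation as impaired signalling. Base the whole week on the N-terminally tagged line.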